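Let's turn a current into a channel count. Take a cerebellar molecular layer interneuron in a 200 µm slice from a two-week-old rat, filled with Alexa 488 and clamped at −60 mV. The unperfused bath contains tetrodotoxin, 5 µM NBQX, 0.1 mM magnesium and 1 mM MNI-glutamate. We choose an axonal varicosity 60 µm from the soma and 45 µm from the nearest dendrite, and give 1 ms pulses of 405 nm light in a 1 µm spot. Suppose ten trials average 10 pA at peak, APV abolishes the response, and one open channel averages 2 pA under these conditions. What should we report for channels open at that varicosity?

The 45 µm gap to the nearest dendrite is the detail to weigh, because dendrites carry NMDA receptors and nothing is flushing the released glutamate away. Could we be recording them instead? Our flash uncages glutamate in roughly a few femtolitres, at no more than 1 mM. Spreading over 45 µm takes on the order of a second and dilutes it into hundreds of picolitres, leaving roughly tens of nanomolar at most, even before uptake. NMDA receptors need around a micromolar for substantial activation, so any dendritic signal would be far too small and late to account for our peak. We can assign the current to the illuminated site.

With AMPA receptors blocked and the response abolished by APV, we divide the NMDA receptor current by the single-channel current: 10 pA / 2 pA = 5. We report that, on average, about five NMDA receptor channels are open at the peak of the response at this varicosity. This counts simultaneously open channels; the number present will be larger, since only a fraction open at once.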